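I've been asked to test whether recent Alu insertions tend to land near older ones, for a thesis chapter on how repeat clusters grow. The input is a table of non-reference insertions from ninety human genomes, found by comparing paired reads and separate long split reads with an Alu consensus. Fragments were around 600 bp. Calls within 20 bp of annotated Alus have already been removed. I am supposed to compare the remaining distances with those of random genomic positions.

A quick comparison could report clustering that the caller itself created. Ordinary pairs from the tails of the size distribution reach into old Alus and suggest new ones hundreds of bases away, far outside 20 bp. That is exactly the signal I'm meant to measure.

I need the raw calls, sorted by evidence. For those backed only by pairs, I'll demand two fragments on either side and mask one fragment length around reference Alus, beginning with an upper percentile of our sizes. Uniquely anchored long splits are exempt because fragment size plays no part in them.

Both sets must also lose anything within 200 bp of a 7SLRNA annotation. Those loci resemble Alu through ancestry, yet their srpRNA label kept them out of the earlier filter.

My random positions must obey the same masks, which leaves only split reads to address close clustering. The widths aren't firmly established, so I'll plot density against distance to both annotations by evidence type, adjust, and count known insertions sacrificed. A peak seen only in pairs points to artifact. I'll want PCR on nearby split calls before claiming any preference.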